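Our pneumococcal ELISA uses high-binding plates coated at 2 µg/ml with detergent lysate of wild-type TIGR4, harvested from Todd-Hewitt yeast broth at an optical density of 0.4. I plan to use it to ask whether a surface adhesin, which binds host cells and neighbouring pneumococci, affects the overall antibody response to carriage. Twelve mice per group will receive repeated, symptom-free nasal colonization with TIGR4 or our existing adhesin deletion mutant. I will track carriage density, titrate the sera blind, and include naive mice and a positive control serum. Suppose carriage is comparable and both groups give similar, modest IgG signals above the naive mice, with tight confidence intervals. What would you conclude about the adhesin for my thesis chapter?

Similar titres with tight intervals would show that the groups respond alike to whatever is on the plate. Could unequal exposure be hiding a difference? Carriage is tracked and comparable, so that is unlikely. Could the assay be saturated or simply not working? Titration guards against a ceiling, and the positive serum and naive mice establish that the signal is real.

What about antibodies to the adhesin itself? It is one protein among many hundreds in the lysate, so losing that response might barely move the total. That limits claims about this one antigen, but the question concerns the overall response.

Do the bacteria in the nose still resemble those on the plate, though? The coating comes from cells dividing freely in rich broth. Over days on a cooler, glucose-poor mucosa, pneumococci form aggregates and biofilms, changing their metabolism and surface proteins. The mice make antibodies against that adapted population. An adhesin that joins neighbouring pneumococci could help establish this state, so the wild type may display biofilm antigens that the mutant makes less of, even at equal density.

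Would the ELISA see that? Antigens scarce in broth would capture little IgG, however much the serum contained. Proteins shared by both growth states would supply most of the signal, giving similar, modest titres in both groups. The same result could therefore arise whether the adhesin matters greatly or not at all, and tight intervals cannot separate those possibilities.

I would write that deleting the adhesin made no detectable difference to serum IgG against broth-grown TIGR4 lysate, leaving its effect on the overall response unresolved. I am fairly confident that the antigen mismatch is a real risk, although I cannot tell whether it conceals a difference here. Before claiming more in the chapter, I would titrate the same sera against biofilm-grown TIGR4 lysate alongside the broth lysate, at equal coating concentrations, and test whether the gap between groups depends on the coating.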